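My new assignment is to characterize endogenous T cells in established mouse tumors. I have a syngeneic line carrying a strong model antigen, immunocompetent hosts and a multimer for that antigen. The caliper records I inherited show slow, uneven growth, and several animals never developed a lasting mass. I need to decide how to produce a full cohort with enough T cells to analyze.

The CD8 response that threatens a new graft acts early, whereas a growing tumor supplies antigen for weeks. I can therefore remove CD8 cells briefly and still expect a rich infiltrate later. Simply enlarging the inoculum would leave the attack intact.

On day 0, I will inject 2.5–5 million cells subcutaneously and 200 µg of depleting anti-CD8 intraperitoneally, with no repeat dose. That can give tumors in every mouse. Using an unblocked staining clone, I will check blood within a few days and then weekly. Around week three, once counts recover, I expect abundant tumor CD8 cells expressing PD-1, CD39, LAG-3 and TIGIT. Peptide-stimulated interferon gamma will tell me about function.

Support comes from just one model, so I will first compare take, growth and infiltration against isotype-treated mice.

If we add immunotherapy, I will also treat undepleted mice and compare CD103 on tumor-specific cells. Interrupting the implantation response can prevent cures by radiation plus anti-CTLA4, and whether that holds for treatment begun three weeks after anti-CD8 remains untested.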